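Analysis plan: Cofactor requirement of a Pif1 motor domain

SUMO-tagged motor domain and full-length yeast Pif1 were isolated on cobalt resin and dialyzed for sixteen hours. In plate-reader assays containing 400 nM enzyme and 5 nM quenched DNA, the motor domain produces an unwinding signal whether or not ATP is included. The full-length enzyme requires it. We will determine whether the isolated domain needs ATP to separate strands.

Our primary test will follow nucleotide depletion, since omitting ATP leaves any protein-bound supply in place, and the domain might hold more than its parent. We will compare buffer-blanked A260/A280 values, taking roughly 1 as a warning, and extend dialysis to a plateau around 0.6. Equal amounts of enzyme from before and after will be assayed with and without ATP. Activity that is lost but rescued by ATP will count as indirect evidence of carryover, for which precedent is slim. Only surviving activity will trigger nuclease and passive melting experiments.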